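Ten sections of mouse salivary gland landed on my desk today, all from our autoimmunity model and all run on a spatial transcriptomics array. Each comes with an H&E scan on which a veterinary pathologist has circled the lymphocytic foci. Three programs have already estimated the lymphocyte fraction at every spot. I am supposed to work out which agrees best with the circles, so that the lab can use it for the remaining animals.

Before scoring anything, I need a second pathologist to regrade, blind, the uncircled spots that the programs call lymphocyte-rich. An annotator can pass over an entire dense focus. If I count everything outside the circles as negative, a program that finds that focus could lose to one that misses it.

On each section, including any without circles, I'll take uncircled spots above a program's upper quartile plus 1.5 interquartile ranges, and pool them across programs. I'll add equally many random other spots and some circled ones. The reader will get shuffled, spot-sized crops, without groups or predictions, and grade infiltration 1, 2 or 3.

A one-sided rank-sum test will ask whether candidates outgrade random spots. If they do, and they resemble circled spots, that points to omitted foci. If they resemble random spots, the programs are probably wrong there.

Having fixed the positive grade in advance, I'll score with original labels, with reviewed spots corrected, and with disputed spots dropped. If the order changes, I'll report the choice as unresolved.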